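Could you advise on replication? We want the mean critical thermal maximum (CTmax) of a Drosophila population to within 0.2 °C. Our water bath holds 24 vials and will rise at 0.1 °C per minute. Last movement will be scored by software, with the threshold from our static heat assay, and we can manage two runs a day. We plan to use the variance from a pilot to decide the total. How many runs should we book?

Before counting runs, look at how each value arises: it is the latest signal to clear a bar that was set in a different procedure. Faint events that fall short shorten such a measurement, and any late disturbance lengthens it. Replication averages away scatter but leaves the imbalance between those errors untouched.

At your rate, a flicker ten minutes after coma adds 1 °C, five times your tolerance. If it reaches every vial together, it also makes the flies look uniform. The pilot would then recommend too few runs, and you would publish a narrow interval around an inflated mean.

In larger flies, a borrowed static threshold can overestimate ramp CTmax although the same pipeline scores static knockdown early. Spurious movement after coma probably outweighs missed twitches. For Drosophila on your rig that is only a suspicion, so book runs to establish the ramp's own bias first. Begin with a full ramp of dead flies to set the threshold. In the live pilot, sum activity in 15-second bins, subtract that threshold, and set negatives to zero. Inspect endpoints well past the collapse in activity, and hand-score a subset. Once the methods agree within your tolerance, calculate the number of runs from the validated variation within and between runs.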